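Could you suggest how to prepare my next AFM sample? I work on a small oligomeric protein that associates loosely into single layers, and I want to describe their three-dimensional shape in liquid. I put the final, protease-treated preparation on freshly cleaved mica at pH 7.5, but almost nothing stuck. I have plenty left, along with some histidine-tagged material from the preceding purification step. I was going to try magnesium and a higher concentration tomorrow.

Your protease step removed the part most likely to grip negatively charged mica. Magnesium and extra protein may restore coverage, but direct adhesion can flatten the very shape you want to see.

Use the tagged material instead, so that its flexible tail can anchor the layer while allowing bending. Apply about 50–100 ng at pH 6.5, where histidines carry more positive charge, and omit divalent cations. If binding is poor, drop half a pH unit. Then take height profiles across isolated patches, bearing in mind that some proteins stay flat even when tethered.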